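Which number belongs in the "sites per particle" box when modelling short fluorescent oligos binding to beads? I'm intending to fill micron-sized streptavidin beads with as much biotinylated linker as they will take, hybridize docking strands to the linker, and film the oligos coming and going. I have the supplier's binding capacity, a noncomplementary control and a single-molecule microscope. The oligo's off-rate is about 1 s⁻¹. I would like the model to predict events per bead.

**Best answer:** Put in a number you have measured. On 1 μm Dynabeads MyOne Streptavidin C1 loaded your way, counting brief binding events (DNA-PAINT) finds about a thousand times fewer sites than nominal capacity. Whether other streptavidin beads share this is unsettled, but if yours do, the supplier's figure will hugely inflate your predictions.

1. Film one batch and the control with inclined (HILO) illumination and an astigmatic lens to cover whole beads. Begin with 500 pM oligo and 100 ms frames for 30 minutes. Dilute if spots overlap.
2. Separate the beads by DBSCAN clustering, discard misshapen clusters, and report the fraction of beads that look like background.
3. Join localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Subtract the control background to get E per bead.
4. Estimate sites as N ≈ E/(k_on × c × t), with concentration c, duration t and the DNA origami on-rate, k_on = 10⁶ M⁻¹ s⁻¹. These settings give E/0.9.
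5. Simulate binding over a range of N with that on-rate and your off-rate, and choose the N that reproduces each bead's E.

Report "origami-equivalent accessible sites" and keep the same on-rate in your model. If N is near capacity, keep the supplier's figure. If it is far below, use N and assay total docking strands in bulk. With low loading, work on coupling, trying preformed duplexes first. With high loading, try less linker or a longer spacer, then recount.

**Reply:** Is that guaranteed to give the right count on my beads?

**Answer:** No. On C1 beads the fit stays consistent across oligo concentrations and when the movie is halved, but slow binding or missed events would lower it without spoiling that consistency. Repeat those two checks on yours. For predicting detected events, use the fitted count together with the on-rate that produced it.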